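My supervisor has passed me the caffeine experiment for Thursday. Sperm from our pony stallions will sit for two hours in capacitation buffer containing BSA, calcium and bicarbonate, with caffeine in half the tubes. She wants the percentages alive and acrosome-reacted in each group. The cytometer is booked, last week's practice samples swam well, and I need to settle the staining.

Good swimmers will clump in that buffer and miss my single-cell gate. Staining live could cost me 20–30 points of viability and make total acrosome loss look too common.

Breaking clumps harms membranes, so I must lock in viability first with 30 minutes of fixable dye, then 2% paraformaldehyde. Afterward I'll wash, disperse with 1% Triton X-100, rewash, and add Accumax and FITC-PSA, reading bright acrosomes as intact.

I'll measure motility separately and subtract it from percent membrane-intact. Anything much below minus four means looking for surviving clumps.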